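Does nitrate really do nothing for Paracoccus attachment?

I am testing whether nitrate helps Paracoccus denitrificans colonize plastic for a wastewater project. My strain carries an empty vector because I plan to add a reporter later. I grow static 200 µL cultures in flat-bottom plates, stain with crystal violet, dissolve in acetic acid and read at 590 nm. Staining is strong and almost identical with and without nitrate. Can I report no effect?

Not yet. Your reading adds the ring at the air–liquid interface to the film on the bottom, where oxygen is scarce and nitrate is most likely to matter. If the bottom supplies a tenth of the untreated signal, tripling it raises the total by only 20%. An empty vector can thicken the ring enough to conceal an otherwise twofold response. I don't know whether that happens in Paracoccus, so check.

Repeat the assay with the plasmid-free parent beside your strain, both with and without nitrate. Most importantly, photograph the stained, dried wells from the side and from below before adding acid. Give ring and bottom their own scores, with the bottom chosen in advance as your main outcome.

If the ring dominates or differs between strains, quantify the bottom from evenly lit images, excluding the walls and subtracting stained medium-only blanks. A darker bottom with nitrate supports an attachment response even when totals barely move. If the rings prove modest, your usual reading is adequate.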